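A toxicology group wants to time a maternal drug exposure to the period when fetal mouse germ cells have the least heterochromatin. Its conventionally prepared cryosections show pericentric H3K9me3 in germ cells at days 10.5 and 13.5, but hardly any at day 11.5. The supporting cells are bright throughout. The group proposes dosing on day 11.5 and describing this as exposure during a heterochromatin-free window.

The gap falls at day 11.5, precisely when routine fixation can falsely blank germ cells.

**Do the bright supporting cells validate the window?** No. They stain normally even when germ cell H3K9me3 goes undetected.

**What should change before dosing?** The group should post-fix sections in 4% paraformaldehyde for 30 minutes at 37 °C and restain. Additional fixation preserves the signal, so it takes priority over antigen retrieval.

**What would justify the proposed description?** The mark must be missing in both post-fixed sections and fresh nuclear spreads. Retention with some reduction is more likely.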